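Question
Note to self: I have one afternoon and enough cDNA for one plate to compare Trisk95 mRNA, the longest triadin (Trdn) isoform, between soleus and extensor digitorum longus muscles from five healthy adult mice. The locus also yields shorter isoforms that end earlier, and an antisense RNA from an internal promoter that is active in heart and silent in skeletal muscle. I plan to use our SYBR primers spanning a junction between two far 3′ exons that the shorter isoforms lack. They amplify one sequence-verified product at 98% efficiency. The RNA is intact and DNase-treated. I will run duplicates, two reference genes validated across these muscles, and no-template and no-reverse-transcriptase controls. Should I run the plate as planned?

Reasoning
The RNA from each muscle contains Trisk95 message, the shorter triadin messages and possibly traces of genomic DNA. The issue is whether anything other than Trisk95 can reach the SYBR signal, or whether Trisk95 can be lost unequally between muscles.

Genomic DNA is an unlikely contributor, since the RNA was treated with DNase, the primers span a junction, and the no-reverse-transcriptase controls would expose any remainder. At reverse transcription, a long message can be under-represented through breakage or incomplete copying. Here the RNA is intact, the target lies toward the 3′ end, and the same amplicon is compared in both muscles, so there is no evident source of unequal loss.

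The shorter isoforms are copied into cDNA too, but they lack the target exons and cannot amplify. The antisense RNA deserves more thought, because ordinary qPCR does not distinguish strands, and an overlapping transcript could be counted as message. However, its promoter is silent in skeletal muscle, and these are healthy adult limb muscles with no stated reason to activate it. An opposite-strand transcript would also not be expected to carry the same spliced junction. That concern falls away, and the single sequence-verified product argues against unrelated targets.

At normalisation, the slower soleus and the fast extensor digitorum longus could differ in housekeeping expression, but both reference genes have been validated across precisely these muscles. An efficiency of 98% is adequate for relative quantification.

Space is the remaining constraint. Ten samples, three assays and duplicates take 60 wells. A single no-reverse-transcriptase well for every sample and assay takes 30, and duplicate no-template controls take six, making 96. The design fits, and it yields five within-mouse comparisons, enough to reveal a substantial, consistent difference, although a subtle one may remain uncertain.

None of the candidate problems survives the stated facts, and confidence is high that the assay will measure relative Trisk95 mRNA as intended. The plate should be run this afternoon as planned.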